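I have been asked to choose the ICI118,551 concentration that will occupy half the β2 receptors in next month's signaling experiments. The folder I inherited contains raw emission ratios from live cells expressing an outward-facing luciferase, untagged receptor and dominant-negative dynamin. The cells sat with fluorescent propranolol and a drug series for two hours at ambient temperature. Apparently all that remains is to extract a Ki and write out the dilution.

My dose depends on that Ki, so the ambient incubation worries me. Blocking dynamin still lets receptors reach the surface. Low ICI118,551 concentrations raise this signal under those conditions, perhaps through added surface receptor, though that remains untested.

I'll look for points above tracer alone, keep them, and repeat with two hours on ice, which should restore a monotonic curve. After checking that longer incubation changes nothing, I'll calculate Ki = IC50/(1 + [tracer]/Kd) with an ice-measured Kd. Cold can alter affinity, so that Ki is only my starting dose, to be verified at the signaling temperature.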